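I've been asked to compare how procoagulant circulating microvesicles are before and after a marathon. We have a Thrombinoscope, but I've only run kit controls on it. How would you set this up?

I'd add each runner's washed vesicles to one batch of vesicle-depleted normal plasma. Running a marathon changes factor VIII and other plasma proteins, so testing the runners' own plasma wouldn't isolate the vesicle effect.

Collect citrated blood at rest, within 30 minutes of finishing and ideally at 24 hours, discarding the first tube. Spin twice at 2,500 g for 15 minutes at room temperature, starting within an hour, and freeze at −80 °C. Take a blood count too, to correct for plasma volume changes.

Pellet 1 mL at 20,000 g for 30 minutes, wash once and resuspend in 100 µL of HEPES-buffered saline. Per well, use 70 µL plasma, 10 µL vesicles and 20 µL PRP-Reagent, which supplies 1 pM tissue factor and leaves the vesicles to provide the lipid. Warm for 10 minutes at 37 °C, start with 20 µL FluCa and read for 90 minutes. Run triplicates with calibrator wells and a buffer blank, keeping each runner's samples on one plate. Compare paired peaks as your main outcome.

To include the vesicles' ability to start clotting, replace PRP-Reagent with buffer and omit corn trypsin inhibitor. Weak samples then often give unfinished curves, so block the plasma's tissue factor pathway inhibitor with antibodies first (start at 100 µg/mL, 15 minutes at 37 °C). Use plasma from low-contact-activation tubes and check that treated blanks stay flat.

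Avoid PPP-Reagent, whose lipid masks the difference. If tissue factor is the real question, use MP-Reagent with corn trypsin inhibitor, with and without a tissue factor blocking antibody, though expect weak signals.

Before race day, rehearse on volunteer samples and choose a vesicle dose that is clearly above blank but below the plateau.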